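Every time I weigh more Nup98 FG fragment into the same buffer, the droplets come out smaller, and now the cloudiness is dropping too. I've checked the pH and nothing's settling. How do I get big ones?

Try less protein. My best bet is that you've overshot the window where droplets fuse. A sticky domain dissolved straight into buffer at high concentration can stall as tiny droplets, and very small particles scatter less, so falling cloudiness needn't mean less condensate.

That isn't certain for your fragment, but the test is quick. Dilute a fresh concentrated sample in twofold steps with the same buffer and watch each under the microscope for several minutes. Larger droplets, perhaps with more cloudiness, point to overshoot, though fusion may need further dilution. If the particles have already gelled, dilution may do nothing, and dissolving fully in denaturant first is the remedy.

The other possibility is that something in the powder is rising along with the protein and dissolving the droplets. Freeze-dried FG fragments can carry guanidine or urea from purification, or TFA and residual solvent from HPLC, and these can alter FG cohesion without moving the pH.

Dilution lowers these too, so to tell the two apart, dialyse a little of your most concentrated, clearest sample against the same buffer. If it clouds up, carryover is very likely. You can also pass some through a spin filter that retains the protein and use the filtrate to make up a normally cloudy sample. Less cloudiness than with fresh buffer points to the same cause. Conductivity will reveal guanidine or other salts, but will miss urea.

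To fix carryover, dialyse or desalt the material thoroughly before drying it again. Alternatively, exchange it into one concentrated stock in 2 to 4 M guanidine hydrochloride and dilute about fiftyfold into buffer, topping up so that every sample has identical final guanidine. Measure the protein concentration, because powder weight includes the contaminants, and remember that A280 is unreliable if the fragment lacks tryptophan and tyrosine.

For big droplets, start at the lowest concentration that gives any and go up in twofold steps, choosing by size and fusion at equal ages rather than cloudiness. The window may be narrow. Mix once, gently, and leave 50 µL in a sealed, passivated glass-bottom well for 30 to 60 minutes so they can collect and merge. If you still get clusters of beads that won't round up, lower the denaturant in steps or leave a little more in, around 0.2 to 0.3 M. Nup98 FG phases often gel quickly, and entering the two-phase region slowly favours fewer, larger drops.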